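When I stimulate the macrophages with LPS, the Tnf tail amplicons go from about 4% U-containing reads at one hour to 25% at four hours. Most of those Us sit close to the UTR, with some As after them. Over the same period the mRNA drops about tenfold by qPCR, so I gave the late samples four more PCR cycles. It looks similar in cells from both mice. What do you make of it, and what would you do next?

My best bet is that much of the rise is an artefact, because of where the Us sit. TUT4 and TUT7 normally add Us to the very 3' end of shortened tails, whereas ligation amplicons may greatly overstate U beside the UTR. The cause is uncertain, but one candidate is templated sequence being scored as tail. Cleavage a little downstream of your annotated end would give exactly that, and such molecules could become more prominent as the main population decays.

Another is PCR or sequencing error at the junction. The late samples have less template and more cycles, so slippage, chimeras and jackpotting are confounded with time, and both mice would share that bias. Real uridylation followed by readenylation is possible, but needs confirming by another method.

Start with the reads you have. Align the U-containing ones to genomic Tnf, including downstream sequence, and inspect a few dozen. If the Us match the genome, redefine the tail boundary for each read. Then filter on base quality, collapse duplicates if you have unique molecular identifiers (UMIs), and score terminal and internal Us separately. Compare within tail length bins, since shorter tails alone can raise the uridylated fraction. Also check how the cDNA was primed, because an oligo(dT) primer can supply the trailing As itself.

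At the bench, dilute the one-hour RNA tenfold into carrier RNA lacking Tnf, such as yeast RNA, and process it with the late samples' cycle number. Run undiluted RNA at both cycle numbers alongside. If the U fraction climbs towards 25%, input or amplification is responsible. Repeat with more late RNA, a ligated UMI adapter and matched cycles, ideally with a third mouse and a synthetic Tnf 3' end carrying a pure A tail to measure background.

If non-templated Us survive those checks, run ribodepleted RNA-seq on both time points, since reanalysing or repeating amplicons can't exclude the method's own bias. Compare U frequency and position in Tnf reads spanning the junction, aiming for at least several dozen per time point. Unless the methods agree, report the pattern as possibly technical and infer no mechanism.

If they agree, deplete TUT4 and TUT7 together, then measure both U frequency and Tnf half-life. The qPCR drop alone can't link the Us to decay, since transcription is also falling.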